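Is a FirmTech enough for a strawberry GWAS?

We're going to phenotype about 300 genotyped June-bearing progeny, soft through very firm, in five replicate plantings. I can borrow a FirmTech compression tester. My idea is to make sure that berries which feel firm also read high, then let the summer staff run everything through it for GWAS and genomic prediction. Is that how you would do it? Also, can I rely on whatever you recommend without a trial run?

Checking a tester against touch and then switching to it is common, but agreement doesn't show that the genetic signal survives. In families like yours, trained assessors' scores reveal associations that compression readings miss, even while the two correlate.

You can adopt the scoring routine without a pilot, because it works. Teach staff common nine-point scales for skin (fragile to strong) and flesh (soft to firm). Score three ripe primary or secondary berries per plant, where available, on the day they're picked. Log date and assessor, since skin scores differ between people despite training. Test date, assessor and block by likelihood ratio in mixed models, and use adjusted means weighted by replication.

What you can't assume is that you'll get hits, or that the gap will recur in your population, as the evidence is narrow. Check during the real harvest by running those berries through the tester first. Compare heritability, Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate count, and predictive ability across 100 random 80:20 splits. Keep both scores primary unless the tester matches them on each.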